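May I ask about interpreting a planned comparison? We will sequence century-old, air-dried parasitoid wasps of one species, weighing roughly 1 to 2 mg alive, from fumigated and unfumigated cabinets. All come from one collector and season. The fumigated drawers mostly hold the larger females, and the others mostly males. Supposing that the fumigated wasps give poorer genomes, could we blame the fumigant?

Most reviewers would ask about specimen age, but a single collecting season disposes of that. Your treatment does, though, coincide with body size, which could have acted before storage began. Bigger bodies tend to lose water more slowly and so may suffer more early decay. With the large wasps concentrated in the fumigated drawers, you could charge the chemical with damage done in the first days after death, and steer others away from useful cabinets.

In pinned Drosophila, the heavier females can give most of the weak libraries while 1 mg males sequence well, suggesting that preservation outranks tissue supply. Drying is only a proposed reason, labs differ on the finding, and your wasps may behave otherwise.

To find out, record sex and thorax length, and compare insert length and mapped fraction against size within each cabinet in a shallow run. Avoid relying on yield, since male wasps are haploid. Then compare cabinets using wasps of the same sex and similar size. Suspect the storage conditions only if the deficit survives that matching.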